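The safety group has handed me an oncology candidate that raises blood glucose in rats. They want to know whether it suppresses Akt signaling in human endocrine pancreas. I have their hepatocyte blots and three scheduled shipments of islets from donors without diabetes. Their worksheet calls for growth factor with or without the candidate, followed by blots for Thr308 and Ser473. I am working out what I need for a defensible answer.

I can only detect inhibition if there is a response to inhibit. Transported human islets often barely answer insulin or IGF-1, partly because ongoing mTOR/S6K1 signaling disables IRS proteins. With the block downstream of the receptor, even generous ligand could leave every lane at baseline, and I might wrongly clear the drug. My priority is to restore the response by lowering mTOR activity with MSDC-0160.

First, I will let each shipment recover overnight at 37°C in CMRL-1066 with 10% serum and about 5 mM glucose. I will then handpick 150 islets per condition into 1 mL of that medium, without starvation.

Second, I will run vehicle, IGF-1 at 100 ng/mL, sensitizer alone, and the two together, trying MSDC-0160 at 10, 20 and 50 µM. Lithium stays out because it can block the rescue. I will avoid rapamycin, which reverses poorly and can inhibit mTORC2, the Ser473 kinase.

Third, after 90 minutes at 37°C, I will wash cold, sonicate in lysis buffer containing phosphatase and protease inhibitors, and blot.

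Fourth, I will divide phospho-Akt by total Akt and normalize to that donor's vehicle. My working dose is the lowest at which the combination clearly exceeds vehicle and IGF-1 alone at both sites. Phospho-S6 (Ser235/236) should drop relative to total S6, or I will reconsider the dose. Pretreatment with LY294002 should erase the Akt increase, confirming its dependence on PI3K.

Finally, I will test the candidate against the restored response, and also run it with and without IGF-1 in the absence of sensitizer. Any donor whose control stays flat is uninformative.

The evidence for this approach is thin and experience elsewhere is mixed, so I must establish the size of the response here. My pilot will include a brief IGF-1 pulse after starvation. If that proves dependable, I can use the simpler design.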